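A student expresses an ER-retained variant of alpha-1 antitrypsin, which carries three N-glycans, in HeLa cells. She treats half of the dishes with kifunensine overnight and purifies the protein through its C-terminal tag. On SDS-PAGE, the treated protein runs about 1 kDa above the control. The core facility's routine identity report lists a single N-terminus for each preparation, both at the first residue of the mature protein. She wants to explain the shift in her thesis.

**1. When can a shift after kifunensine reflect something besides mannose?**

The concern arises when a protein loses its signal sequence slowly. Long treatment might favor the uncleaved form, whose extra 2–4 kDa resembles the mass of retained sugar. This is a plausible but unproven reason why overexpressed EDEM1 can remain shifted after its N-glycans are removed. For such a protein, control and treated samples must be compared after PNGase F digestion before a cause is assigned.

**2. Does that concern apply to her preparations?**

It does not. Both begin at the first mature residue, so the signal sequence is gone in both and cannot contribute to the gap. She can use the ordinary interpretation of a mannosidase inhibitor's effect.

**3. What should she calculate and write?**

She should multiply three glycans by one to four retained mannoses by 162 Da, which gives about 0.5–1.9 kDa. Her shift lies in that range. She can write, "The protein migrated more slowly after kifunensine treatment, consistent with reduced mannose trimming."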